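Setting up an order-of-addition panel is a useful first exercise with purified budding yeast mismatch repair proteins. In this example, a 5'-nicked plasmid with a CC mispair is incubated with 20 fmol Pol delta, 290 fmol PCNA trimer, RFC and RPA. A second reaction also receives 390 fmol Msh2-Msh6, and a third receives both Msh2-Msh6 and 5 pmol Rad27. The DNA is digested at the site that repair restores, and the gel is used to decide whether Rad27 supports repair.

Most beginners compare the third lane with the first and, if the yields are similar, conclude that Rad27 did nothing. The proper reference is the second lane, which should be almost empty. At this slight excess over PCNA, Msh2-Msh6 shuts down the strand displacement by which Pol delta alone restores the site. The effect depends on PCNA interaction and does not require mispair recognition. Rad27 then revives the yield. Distinguish the products by mobility: displacement leaves one fragment slowed by a flap, whereas mature repair gives two fragments of the expected sizes.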